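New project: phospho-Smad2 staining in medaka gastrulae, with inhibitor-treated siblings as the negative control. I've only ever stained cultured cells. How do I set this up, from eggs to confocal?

Treat it as a cell stain with much longer incubations, plus a chorion and yolk to deal with. Allow four days and about twenty embryos per group.

Collect eggs just after spawning, roll them on fine sandpaper to remove the hairs and raise them at 26 to 28 °C. At the blastula stage (Iwamatsu stages 10 to 11, roughly 6 to 8 hours), give half 7.5 µM SB-505124 and half matching DMSO, and leave it in. Check the stage by eye, since medaka dosed earlier can disintegrate. Fix at early gastrula, stages 13 to 14, roughly 13 to 15 hours at 26 °C. That falls late at night, so consider shifting the tank lights.

Fix in 4% paraformaldehyde in PBS overnight at 4 °C. Wash in PBS with 0.1% Tween, peel off the chorions with two fine forceps, then dehydrate into methanol and leave at −20 °C overnight or until needed. Practise peeling on spares, since this is where you'll lose most. If they keep tearing, dechorionate live with hatching enzyme and keep them submerged on agarose.

Rehydrate, wash in PBS with 1% Triton and block for two hours in the same buffer with 10% goat serum and 1% DMSO. Incubate overnight at 4 °C with a rabbit antibody against C-terminally phosphorylated Smad2, since linker phosphorylation doesn't report receptor activity. Choose one published for zebrafish whole mounts and try 1:200 and 1:1000. Wash six times for 30 minutes, add a far-red secondary at 1:500 with DAPI overnight, and repeat the washes.

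Clear in 70% glycerol, tease away the yolk and mount the blastoderm under a coverslip with tape spacers. Take stacks at 20x in 2 µm steps, setting the exposure on vehicle embryos and keeping it fixed.

Expect nuclear signal near the margin that disappears with inhibitor. If it only weakens, raise the dose while keeping the blastula start. If both groups glow, dilute the primary and check a no-primary control. If both are blank, try tyramide amplification. Let a few treated siblings grow on as well, since missing somites and fused eyes confirm that the drug got through the chorion.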